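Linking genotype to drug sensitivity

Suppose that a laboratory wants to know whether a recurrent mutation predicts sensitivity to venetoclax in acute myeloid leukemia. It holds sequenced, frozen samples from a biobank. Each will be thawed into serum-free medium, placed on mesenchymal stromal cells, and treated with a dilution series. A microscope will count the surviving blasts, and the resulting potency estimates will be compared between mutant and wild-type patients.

The comparison depends on the stroma staying attached. Leukemia cells added in fresh medium can pull it into clumps that defeat cell counting. The resulting errors could hide an association, or create one if a genotype detaches more often. Stroma-only controls give no warning.

Every sample should therefore be plated in conditioned medium. Grow separate stromal dishes to about 70% confluence, rinse with PBS, and leave them in serum-free screening medium for three days. Seed assay plates in fresh screening medium the day before thawing. On thawing day, centrifuge the medium from the dishes and promptly suspend the blasts in the undiluted supernatant. Add half the volume already in each well, so that conditioned medium forms one third of the total. Dose after 24 hours and image 72 hours later.

Inspect cocultures before dosing and at readout, and repeat strongly detached screens before comparing genotypes. Conditioning reduces detachment without evidently shifting drug responses, but the evidence is limited. Verify locally that several samples give similar potencies in both media wherever the layers hold.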